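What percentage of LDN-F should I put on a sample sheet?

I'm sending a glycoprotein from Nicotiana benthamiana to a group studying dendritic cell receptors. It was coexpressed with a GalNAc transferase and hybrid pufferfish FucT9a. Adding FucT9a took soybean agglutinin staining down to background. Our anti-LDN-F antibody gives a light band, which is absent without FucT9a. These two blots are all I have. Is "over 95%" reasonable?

Give no percentage yet. Antennae with no GalNAc are lectin-negative too, and this enzyme can make plenty of fucosylated terminal GlcNAc with only modest LDN-F. Your light antibody band fits that mixture, although blots cannot supply proportions.

For a number, free the glycans with PNGase A, label them with anthranilic acid, and collect negative-mode spectra before and after treatment with both β-N-acetylglucosaminidase and β-N-acetylhexosaminidase. The sample without FucT9a should lose its antennae completely, while fucosylated antennae persist. On a core carrying xylose and fucose, single LDN-F appears near m/z 1860 and fucosylated GlcNAc near 1657. Divide each intensity by the summed glycan intensity after digestion, and list both as semiquantitative estimates.

If you must ship now, write "LDN-F detected, little accessible LDN, fucosylated terminal GlcNAc may be present." Tell your collaborators that the latter could contribute to binding by fucose-recognizing receptors.

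For your next batch, try Schistosoma mansoni FucTD or FucTE, which tend to give mostly LDN-F without detectable side product. Evidence covers only one carrier, so run spectra on that batch too.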